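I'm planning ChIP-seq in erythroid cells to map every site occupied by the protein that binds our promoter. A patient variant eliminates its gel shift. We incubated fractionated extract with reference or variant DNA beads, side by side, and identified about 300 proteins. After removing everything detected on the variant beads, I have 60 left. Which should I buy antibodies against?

You removed everything detected on variant beads, yet the real binder can stick there too. Your 60 could all be background.

Before buying, repeat with two rounds. Pass half the fraction over variant beads and put its supernatant on fresh reference beads. Pass the remainder over reference beads and put its supernatant on fresh variant beads. This reduces sticky proteins in both and depletes the control of your binder. Confirm that only the final reference eluate shifts the probe, analyze both final eluates, and shortlist reference-specific proteins by spectra and distinct peptides.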